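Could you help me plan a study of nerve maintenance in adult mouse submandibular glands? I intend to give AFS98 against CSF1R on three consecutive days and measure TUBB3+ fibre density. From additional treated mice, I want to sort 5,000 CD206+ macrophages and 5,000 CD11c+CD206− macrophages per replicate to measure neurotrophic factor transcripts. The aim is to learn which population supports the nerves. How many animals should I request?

Most people would borrow a dose and calculate CD206+ yield from untreated glands, expecting those cells to remain. That could leave your sort badly short. Brief treatment removes much of the CD11c+CD206− population, but CD206+ cells are relatively spared or markedly depleted depending on the lab, and nobody knows why.

For a provisional request, suppose that 5–20% of each subset remains. That range is only a budgeting guess. For each subset, calculate 5,000 × 1.5 ÷ expected sorted cells per treated mouse, where 1.5 is a safety margin. Round up and take the larger answer as mice per replicate.

Next, test your precise dose, route and timing in four mice beside four isotype controls of the same age and sex. Get absolute counts from one gland using flow cytometry with beads. Stain sections of the other for IBA1 and the CD206 proxy CD163. If both populations shrink, any nerve loss cannot be pinned on just one.

Request those eight mice now, and finalize the sorting cohort by putting their yields into the formula.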